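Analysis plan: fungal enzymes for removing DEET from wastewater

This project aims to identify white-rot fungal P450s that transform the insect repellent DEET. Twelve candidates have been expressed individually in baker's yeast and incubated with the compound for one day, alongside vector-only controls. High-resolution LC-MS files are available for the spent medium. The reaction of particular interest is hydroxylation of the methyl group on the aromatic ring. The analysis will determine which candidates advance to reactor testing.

Evidence of methyl oxidation will include any of three products. Relative to protonated DEET at m/z 192.138, these are the alcohol (+15.995 Da), aldehyde (+13.979) and carboxylic acid (+29.974). An alcohol-only endpoint could discard useful enzymes, because prolonged culture can pull both earlier products irreversibly into the acid despite host reductases. The balance for DEET is uncertain, so alcohol and acid will carry equal weight.

A hit must exceed vector-only background and be confirmed by MS/MS or an authentic compound. Hits will be resampled after 1, 3 and 6 hours to look for early alcohol. Control yeast will also receive the alcohol directly to test whether the host can complete the conversion. Acid alone will be credited as support for the first hydroxylation only.

Candidates without products will be checked on a known substrate, where one exists, and tested on DEET in microsomes regardless of that outcome. Because each format can overlook activity, exclusion will require negatives in both. Discordant results will prompt dose matching and uptake measurements. Culture peak areas will be reported solely as evidence of turnover.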